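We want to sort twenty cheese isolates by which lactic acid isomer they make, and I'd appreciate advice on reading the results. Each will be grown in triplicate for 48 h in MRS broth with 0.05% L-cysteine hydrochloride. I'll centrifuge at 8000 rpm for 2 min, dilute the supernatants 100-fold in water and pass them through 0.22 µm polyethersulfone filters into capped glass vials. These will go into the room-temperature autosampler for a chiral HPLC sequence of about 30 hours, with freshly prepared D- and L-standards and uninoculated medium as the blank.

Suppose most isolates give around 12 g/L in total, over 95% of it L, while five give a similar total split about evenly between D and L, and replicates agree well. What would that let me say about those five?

Those five appear to be DL producers, making roughly 6 g/L of each isomer, while the rest are L producers. Could the 30-hour wait have turned L into a mixture? That would need active cells or substantial racemase activity, because lactate does not racemise or degrade appreciably in water at room temperature. Filtration removes the cells, any released enzyme is diluted 100-fold, and the caps limit evaporation. Converting half the lactate in those vials is therefore implausible. You can classify the five as producing both isomers in about equal amounts under these culture conditions, although this does not distinguish two stereospecific lactate dehydrogenases from a cellular racemase.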